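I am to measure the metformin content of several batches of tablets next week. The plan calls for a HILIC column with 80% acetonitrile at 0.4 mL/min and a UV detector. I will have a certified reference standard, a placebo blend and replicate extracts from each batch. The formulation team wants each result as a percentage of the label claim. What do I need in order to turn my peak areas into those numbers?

A polar amine in this much acetonitrile reminds me of tranexamic acid. In unheated positive electrospray it appears mostly as its acetonitrile adduct, so watching [M+H]⁺ misses most of the signal. That isn't established for other amines, and on a mass spectrometer I would scan through the column for an ion 41 units higher.

But I am measuring UV absorbance in solution, which doesn't depend on what ions a spray would make. I'll calibrate area against reference concentration as usual, check the placebo for interference, correct for dilution and report percent of label claim.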